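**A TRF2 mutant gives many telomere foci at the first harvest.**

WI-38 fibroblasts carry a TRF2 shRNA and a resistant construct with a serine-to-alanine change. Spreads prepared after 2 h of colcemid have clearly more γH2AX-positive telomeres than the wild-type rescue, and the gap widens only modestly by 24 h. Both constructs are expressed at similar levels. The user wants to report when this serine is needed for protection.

**Possible causes:** The foci may have formed in interphase, or unusually soon after mitotic entry. Telomeres normally withstand about four hours of arrest, but a TRF2 point mutation can apparently reduce that interval. Treating the first harvest as an interphase baseline could misassign its entire excess.

**Action:** Stain untreated interphase cells from the mutant, wild-type rescue, vector-only knockdown and control lines. Score 45 nuclei per line in three biological replicates. For each replicate, take mutant minus wild-type rescue, comparing nuclei with nuclei and spreads with spreads.

**Interpretation:**

- If knockdown fails to raise nuclear foci, or wild type fails to suppress them, fix the assay before accepting a negative result.
- If mutant nuclei match the rescue, report accelerated mitotic deprotection. The modest later rise represents only part of the mitotic damage.
- If mutant nuclei exceed the rescue, report an interphase defect that may account for some or all early foci.

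**Caution:** Fixed, unstaged nuclei can hide a brief late-G2 defect. Where that matters, score G2 cells and include shorter arrests.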